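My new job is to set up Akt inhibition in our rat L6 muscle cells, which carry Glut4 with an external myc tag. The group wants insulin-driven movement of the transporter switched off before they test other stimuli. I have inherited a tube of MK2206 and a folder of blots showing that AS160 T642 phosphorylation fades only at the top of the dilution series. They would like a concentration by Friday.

What I need to stop is translocation, so I should measure that. Adipocytes can lose the whole response while keeping substantial phospho-T642, which means dosing for an empty lane could overshoot badly. Evidence from other labs is uneven, and muscle cells need their own check.

I will stain surface myc on intact cells across the series, with and without insulin, and keep the lowest dose leaving under 10% of the uninhibited rise. Before recommending it, I will make sure that expressing inhibitor-resistant Akt2-W80A recovers the response at that same concentration.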